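Groups can seem to differ in one property because the measurement also registers another. Among mice with spinal compression, short strides suggest weakness. Yet stronger animals can have the shorter strides, probably because they feel more pain and step cautiously.

Similarly, a ruffled outline suggests a defect in a fly gut stem cell. But ruffling increases with area, so a treatment that enlarges cells, as the survival protein DIAP1 can for unexplained reasons, seems to deform them.

Exercise.

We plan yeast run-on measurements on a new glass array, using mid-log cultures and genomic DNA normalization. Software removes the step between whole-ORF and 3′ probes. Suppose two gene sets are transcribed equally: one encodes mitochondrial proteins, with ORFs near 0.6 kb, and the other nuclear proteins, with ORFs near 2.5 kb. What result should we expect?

Solution. The sets differ in a physical trait which, like pain or cell area, could create a difference by entering the readout. That trait is length. On membranes, normalized run-on decreases with length more strongly than Pol II ChIP. Suspect, therefore, that the mitochondrial set will falsely appear more active, although glass needs its own check.

Removing the step cannot remove a slope within a probe class. Measure ChIP on the same probes under matching conditions, z-score both log2 datasets, and fit length curves for each assay within each class. Define bias as the run-on fit minus the ChIP fit. The fold error is 2^(bias × SD), using the run-on log2 standard deviation. Unless this stays near one, subtract the bias from the run-on z-scores before comparing sets.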